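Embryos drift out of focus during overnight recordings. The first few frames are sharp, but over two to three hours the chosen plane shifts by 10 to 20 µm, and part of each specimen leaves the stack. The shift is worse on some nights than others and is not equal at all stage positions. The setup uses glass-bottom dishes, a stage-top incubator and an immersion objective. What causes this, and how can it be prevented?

The likeliest cause is thermal drift. An immersion objective draws heat from the dish, and the objective, stage and holder take hours to settle. Changing room temperature would explain the bad nights, while dish flexing or tilting would explain the differences between positions.

To separate the causes, record the glass surface, using reflection or attached beads, alongside the embryos at several positions.

- If glass and embryos shift together, suspect temperature. Warm the incubator and an objective heater for at least three hours, block air-conditioning drafts, and let the loaded dish settle for 30 to 60 minutes before setting focus.
- If positions shift by different amounts, the dish is probably also settling. Clamp it flat, slacken any tubing, and keep embryos near the center.
- If the image degrades as it shifts, check the immersion fluid. Water evaporates, so use a dispenser or a water-matched immersion oil.
- If the glass stays put, the embryos are moving. Use microwells under oil and slow the stage.

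Turn on hardware autofocus with a separate offset for each position, as this usually removes most of the drift. Without it, use software autofocus in transmitted light or refocus after two hours. Until the setup is stable, add 20 µm to each end of the stack, with coarser steps to limit light exposure.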